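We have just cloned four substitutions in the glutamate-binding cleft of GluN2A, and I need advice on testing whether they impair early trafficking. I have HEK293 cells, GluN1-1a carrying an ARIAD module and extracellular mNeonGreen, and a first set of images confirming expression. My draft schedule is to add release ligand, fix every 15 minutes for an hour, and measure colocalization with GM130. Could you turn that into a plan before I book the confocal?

The most important change is to make surface staining at 60 minutes your endpoint. Expect your proposed time course to be flat even for wild type, because GluN1/GluN2A can complete its journey without measurably gathering in the cis-Golgi. You could then miss even a fully retained mutant.

**Validate first.** Not every lab sees the same pattern, so establish it in your cells. Stain wild type for surface receptor at 0, 30, 60 and 120 minutes. In parallel, measure its mean fluorescence within the GM130 region divided by that outside. Include GluN1/GluN3A, which should become Golgi-enriched between 0 and 30 minutes. If it does, and your receptor surfaces with no such enrichment, release is working and you can proceed.

**Transfect and release.** Combine tagged GluN1-1a with each untagged GluN2A at 1:2. Don't move the module onto GluN2A, where it can be leaky. About 24 hours later, give 1 µM ligand for an hour, leaving a matching coverslip untreated for every construct. Also treat cells expressing only tagged GluN1-1a. Both controls should have virtually no surface label.

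**Stain.** Use 4% paraformaldehyde for seven minutes and omit permeabilization, since the antibody must not reach the ER pool. Apply anti-mNeonGreen, then a spectrally separate secondary, and refix.

**Quantify.** Outline whole cells, aiming for at least 50 per condition from independent transfections. Subtract background, divide surface staining by native mNeonGreen to correct for expression, and express each value relative to released wild type. Log-transform and fit a model with variant and ligand as factors. A moderate defect might cost about a third of the signal, and a severe one about nine-tenths or more.

**Interpret.** Compare each substitution's result with its steady-state surface expression. Matching deficits support an early trafficking problem. Surface levels also depend on removal, so add an antibody-uptake experiment wherever faster internalization is plausible.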